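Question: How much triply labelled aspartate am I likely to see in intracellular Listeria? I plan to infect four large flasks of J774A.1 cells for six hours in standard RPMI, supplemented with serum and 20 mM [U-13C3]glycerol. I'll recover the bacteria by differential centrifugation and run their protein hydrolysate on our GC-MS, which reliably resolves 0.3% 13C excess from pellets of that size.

Best answer: People usually worry about having too little bacterial material, but your instrument already copes with such pellets.

Look instead at the delivery route. You're feeding one organism by way of another, and the outer one has a choice of foods. Whenever that's so, the familiar food may suppress entry of the labelled one, and the measurement ends up describing the outer organism's preferences.

Standard RPMI contains 11 mM glucose, so your macrophages have that choice, and your Listeria get only what they let in. I'd expect essentially no triply labelled aspartate, and you could easily mistake that for an inability to use glycerol inside cells.

With J774A.1, as little as 2.5 mM glucose can leave both host and bacterial amino acids unlabelled in healthy cultures. Blocked uptake is the probable reason, though that hasn't been established. Grow your cells with glucose as usual, then wash at infection and move them into glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine. Stop after about six hours, because prolonged withdrawal damages them. Keep the host protein and run that as well: if it is as blank as the bacterial protein, suspect delivery, whereas bacterial enrichment well above the host's points to direct use.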